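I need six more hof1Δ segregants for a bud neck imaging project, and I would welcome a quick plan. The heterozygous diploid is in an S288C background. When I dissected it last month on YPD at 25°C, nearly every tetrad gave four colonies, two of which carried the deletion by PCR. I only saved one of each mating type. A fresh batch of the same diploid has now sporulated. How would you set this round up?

The standard choice is YPD at 25°C, and its weakness is that rich medium can kill fragile spores. That happens to hof1Δ in W303, which should be dissected and maintained on fully supplemented synthetic glucose plates. Your S288C diploid already yields its mutants in the expected proportion on YPD, so that problem is absent.

Repeat last month's procedure. Dissect about ten tetrads onto YPD, incubate at 25°C and genotype the colonies. Expect two mutants per complete tetrad, and promptly freeze six confirmed segregants taken from different tetrads.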